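A pharmacologist would naturally expect a drug's working dose to survive a change of medium. Yet a dose of CX-5461 that raises the stress protein p53 in well-fed cancer cells can fail without glutamine, for unknown reasons, while tenfold more restores the response. A dose is validated only for the conditions in which it was chosen.

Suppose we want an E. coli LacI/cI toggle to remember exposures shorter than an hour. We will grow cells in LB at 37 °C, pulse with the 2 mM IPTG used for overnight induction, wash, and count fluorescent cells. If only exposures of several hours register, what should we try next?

Here too, a dose has been carried into more demanding conditions, where it may fall below threshold and make a capable system look inert. IPTG corresponds to the drug, and brief exposure to the poorer medium, though no common mechanism is implied. We could overestimate the minimum pulse and needlessly rebuild the circuit.

A toggle's shortest recordable pulse depends on concentration. Fivefold more IPTG can cut it from hours to about 30 minutes, probably by inactivating LacI sooner, although each circuit needs measuring. Cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, plus a duration that works, checking growth. Wash twice, allow several doublings, and report the shortest adequate pulse at each concentration.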